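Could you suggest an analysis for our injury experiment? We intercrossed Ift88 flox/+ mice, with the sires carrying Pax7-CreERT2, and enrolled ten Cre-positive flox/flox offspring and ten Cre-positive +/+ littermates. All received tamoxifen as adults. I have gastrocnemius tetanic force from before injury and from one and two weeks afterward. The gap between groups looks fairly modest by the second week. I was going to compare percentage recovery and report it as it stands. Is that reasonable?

Yes, it is. When a gap looks modest in mice from this cross, I first check who went into the control group. Tamoxifen-treated, Cre-positive flox/+ animals lose one Ift88 copy in their stem cells, which can be enough to leave fewer cilia and weaken repair. Having them among the controls makes a knockout look milder than it is.

Your controls are all +/+, so that dilution cannot have happened. They also match the knockouts for Cre and tamoxifen. Go ahead with your plan.

1. Express each mouse's force at both times as a percentage of its own preinjury value.
2. Fit a repeated-measures model with genotype, time and their interaction, treating the mouse as the experimental unit.
3. Plot the individual animals, and give the genotype difference and its confidence interval at each time.

Take the effect from the gap between groups, because controls may still be below baseline too. A narrower gap in the second week is plausible as both groups regain strength, and you can report it without adjustment.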